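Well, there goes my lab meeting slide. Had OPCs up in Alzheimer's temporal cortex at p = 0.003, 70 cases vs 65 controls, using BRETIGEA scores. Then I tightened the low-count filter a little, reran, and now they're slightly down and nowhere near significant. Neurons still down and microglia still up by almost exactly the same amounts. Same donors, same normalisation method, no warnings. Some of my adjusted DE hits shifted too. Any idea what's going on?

Most likely the filter removed some OPC markers and changed what the score measures. By default, BRETIGEA takes the first singular vector of the top 50 available markers per cell type. Its OPC markers barely correlate in aged bulk cortex, so swapping a few can make a different pattern dominate. Neuron and microglia markers share stronger signals, so those scores hold. Your DE hits would then shift because the OPC covariate changed. A simple sign flip would have left the p-value and DE results alone.

To check, correlate the old and new OPC scores and compare the markers used and their loadings. Then score the new matrix and the old one using only their shared markers. If they agree, the marker change is responsible.

From now on, compute scores before the DE filter with a fixed marker list. Adjust for the other five types by default, adding OPCs only as a sensitivity analysis. To confirm that choice, calculate each type's median pairwise marker correlation. Roughly, 0.1 argues for exclusion and 0.4 or more is usable. Then rescore 100 times with random draws of 50 of the top 500 markers (25 of 250 for OPCs) and correlate the runs, which should agree closely for any type you keep.

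I wouldn't claim an OPC change either way without single-nucleus data or staining. Neurons down and microglia up can still be your slide.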